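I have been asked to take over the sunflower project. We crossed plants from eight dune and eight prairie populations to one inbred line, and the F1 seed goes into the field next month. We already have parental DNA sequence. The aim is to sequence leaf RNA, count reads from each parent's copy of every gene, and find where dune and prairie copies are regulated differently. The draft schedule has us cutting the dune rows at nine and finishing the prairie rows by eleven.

The schedule needs changing first. My instinct says the tester allele controls for the morning passing, but it only cancels effects that scale both alleles equally. Alleles can respond differently to light, warmth and the clock. Within about 90 minutes outdoors, more genes can shift in ratio with order than differ between populations. Cutting dune rows first would leave confounded differences, and I would have to resample.

So I will plant adjacent dune and prairie pairs in randomised blocks, collect pair by pair, and log order, time, team and position. Hurrying or shuffling libraries won't substitute.

After phasing SNPs against the tester and removing mapping-biased reads, I will fit each gene with precision weights:

log2(wild count/tester count) = habitat + block + team + cubic of order within team.

Before fitting, I should plot habitat against order to confirm overlap. Afterwards I will report how many genes respond to each, and compare habitat effects with and without adjustment. Whatever survives supports cis-regulatory divergence in these leaves under these conditions. Adaptation to dunes would need more evidence.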